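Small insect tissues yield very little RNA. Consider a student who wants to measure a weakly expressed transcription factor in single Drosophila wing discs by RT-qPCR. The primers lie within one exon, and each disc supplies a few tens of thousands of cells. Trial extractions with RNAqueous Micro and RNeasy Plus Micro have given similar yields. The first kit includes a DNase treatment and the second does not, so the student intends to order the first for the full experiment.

An included enzyme does not guarantee cleaner RNA. At low input, the gDNA Eliminator column in RNeasy Plus Micro removes nearly all genomic DNA unaided. RNAqueous Micro's DNase can leave more, some of which may outlast another digest, and these primers would count it as transcript. Start with RNeasy, but verify the choice, since it rests on sparse zebrafish evidence.

Extract about five discs with the removal step and five without. Treat half of each eluate with a heat-labile, double-strand-specific DNase. Omitting reverse transcription, amplify 2 ng of each RNA with primers for a multicopy fly repeat and for an ordinary gene, both able to amplify genomic DNA. Include no-template wells. The repeat offers many targets per genome, so it detects residue even when the gene assay is blank.

For each assay, estimate the surviving fraction as 2^(Cq untreated − Cq treated). Faint amplification of the repeat alone makes further digestion optional. Amplification of both calls for the extra digest and another test. Repeat the pilot before pooling discs, because larger inputs may saturate the column.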